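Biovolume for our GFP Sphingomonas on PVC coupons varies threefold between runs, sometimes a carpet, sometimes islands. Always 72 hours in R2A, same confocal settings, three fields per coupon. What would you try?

My best bet is uneven initial attachment, with three fields too few to average out the patchiness. Tile across a few coupons first. Carpet and islands on the same coupon suggest sampling, while whole runs differing suggest preparation.

- Standardise the inoculum, since Sphingomonas often clumps. Use cultures of the same age, attach at OD600 0.05 for two hours, then replace the medium.
- Use one PVC batch, cleaned, rinsed and oriented identically, because residues and scratches affect attachment.
- Keep coupons submerged during rinsing, as a passing meniscus can tear carpets into islands.
- Image about ten preset positions on each of three coupons.

If runs still differ, compare coverage at 2, 24, 48 and 72 hours. A carpet that forms and then disappears means sloughing, so harvest earlier.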